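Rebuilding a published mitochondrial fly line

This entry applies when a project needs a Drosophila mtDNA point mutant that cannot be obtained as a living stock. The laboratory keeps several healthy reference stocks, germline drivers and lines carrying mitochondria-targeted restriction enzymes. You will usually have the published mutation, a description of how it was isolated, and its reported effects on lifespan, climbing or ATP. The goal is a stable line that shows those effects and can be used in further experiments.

1. **Compare mitochondrial genomes before crossing.** Sequence the whole mtDNA coding region of candidate cultures, including drivers, against the original mutant or its parent. Stock names do not guarantee a haplotype, and health checks miss variants that matter only beside the mutation.

2. **Choose the mothers by that comparison.** This is the decisive step. Use the original maternal lineage or the closest match with any known required variant. CoI T300I blocks eclosion and kills adults within five days at 29 °C only with leucine at CoIII residue 109, so require homoplasmic leucine. Most stocks, including the w1118 examined, carry proline and would give an essentially healthy mutant.

3. **Bring transgenes in through males.** Only females transmit mtDNA, so later backcrossing cannot supply a missing variant. If a driver is the donor, mate its females to enzyme-bearing males.

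4. **Verify and standardize recovered lines.** Confirm the mutation, any required variant and homoplasmy. Keep the donor or a silent mutant from the same selection as a control. Backcross everything to one nuclear background so that differences reflect mtDNA.

5. **Pilot before scaling up.** A correct target sequence does not guarantee the phenotype. If T300I adults outlive five days at 29 °C, check CoIII first. Keep a proline line as a suppressed comparison and restart from a leucine donor.

6. **Map unexplained rescue that follows the mother.** Combine mutant and suppressing genomes by cytoplasmic transfer, then select recombinants with a germline enzyme that cuts each at a different position. Allow thousands of females, since only about 1–10% may yield recombinants. Among those retaining the mutation, find the segment shared by rescued lines and narrow it with a nearer cut. Selectively cut residual wild-type genomes, which could mimic rescue. Confirm by remaking the mutation in a background naturally carrying the candidate.

Only one interacting pair underlies this advice. Residue 109 may not affect other alleles, and those alleles may have nuclear modifiers, so pilot each one.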